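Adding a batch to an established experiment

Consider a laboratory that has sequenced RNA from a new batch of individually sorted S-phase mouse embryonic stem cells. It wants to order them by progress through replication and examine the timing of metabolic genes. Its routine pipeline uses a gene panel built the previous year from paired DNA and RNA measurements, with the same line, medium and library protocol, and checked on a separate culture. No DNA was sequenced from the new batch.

Whether a panel can be reused depends on where it came from. Trouble arises when markers are carried between cell systems, because the genes that follow S-phase in one may barely overlap with those in another. Seurat's defaults, for example, come from human tumors and can leave most S-phase mouse embryonic stem cells in the fallback G1 class. A laboratory holding only borrowed markers has good reason to derive new ones against genome replication.

Here the panel was calibrated and confirmed in the very line and conditions under study. Nothing is being transferred between systems, so the routine pipeline is appropriate and no further DNA sequencing is needed.

Apply the usual quality filters, log-transform the normalized expression values, and compute a diffusion map from the panel genes. Orient the trajectory using the panel's known early and late genes, with Plk1 expected to increase toward the end. Then plot each metabolic gene along that order. Report the positions as relative progress within S-phase, since a panel of this kind is not validated for assigning cells to every phase of the cycle.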